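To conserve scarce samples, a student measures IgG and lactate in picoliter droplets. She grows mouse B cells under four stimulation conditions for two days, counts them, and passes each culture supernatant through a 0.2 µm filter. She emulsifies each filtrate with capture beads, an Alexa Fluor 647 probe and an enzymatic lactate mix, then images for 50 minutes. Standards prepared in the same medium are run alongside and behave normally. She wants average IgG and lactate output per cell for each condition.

Question 1. Most people would begin by reading the bead-to-droplet ratios against the standard curve. Is that sound here?

Yes. That approach becomes unreliable when live B cells share droplets with the lactate mix and Alexa Fluor 647. Cells and mix together can destroy the dye's fluorescence, which makes IgG unmeasurable in those droplets and biases what remains. Her samples were filtered before meeting the reagents, so the droplets hold no cells. Cell-free standards in matching medium represent them appropriately, and she has no reason to add live-cell controls or a scavenger run.

Question 2. How should she get from images to output per cell?

First, she identifies the droplets and rejects merged, wrongly sized or poorly focused ones. Second, she measures the bead-to-droplet ratio at the same incubation time for samples and standards. Third, she measures the lactate signal at a matched time, while the reaction is within its working range. Fourth, she takes the median across droplets for each sample and converts both readouts to concentrations with their standard curves. Any sample outside the calibrated range is diluted and repeated. Fifth, she corrects for dilution and subtracts the concentration in medium incubated without cells. Finally, she calculates:

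Output per cell per hour = net concentration × culture volume / (average viable cell number × hours in culture).

The time in this formula is the two days of culture, since nothing is secreted during imaging.

Question 3. What can she conclude from the results?

She can compare average IgG and lactate output among the four conditions, using independent cultures as replicates. Droplets from one filtrate are repeated measurements of the same liquid, so their spread describes technical precision. They cannot show what fraction of cells secreted IgG or whether the same cells released the most lactate. For the culture averages she wants, the ordinary calibration is sufficient.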